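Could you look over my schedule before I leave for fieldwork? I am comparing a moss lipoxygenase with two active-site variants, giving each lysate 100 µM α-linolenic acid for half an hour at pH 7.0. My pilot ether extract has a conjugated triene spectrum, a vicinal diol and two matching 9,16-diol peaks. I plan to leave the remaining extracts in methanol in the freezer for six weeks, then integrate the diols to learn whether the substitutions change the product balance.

Change the storage solvent before you go. Your diols suggest a leukotriene A-type epoxide, and these can last far longer than leukotriene A4 itself. Some 15,16-epoxytriene from your substrate apparently withstands half an hour at neutral pH plus ether extraction. Simply sitting in methanol gradually turns it into a 1:1 pair of 9-methoxy-16-hydroxy compounds, which your diol totals would miss.

Extract with as little acid as possible, remove the water and evaporate unheated. Split each sample three ways. Analyze one portion now, keeping methanol exposure short during reduction and methylation. Put the main portion in about 1 mL of dry acetonitrile, under argon in an amber vial at −80°C. Leave the third in methanol.

When you return, compare all three by GC/MS. As silylated methyl esters, the adducts have mass 410 and the diols 468. Twin adducts accumulating only in methanol point to epoxide that outlasted your workup. Label them solvent artifacts and count them with the hydrolysis diols.

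The fresh run matters because aprotic storage is unvalidated, and the evidence for survival is indirect and comes from a single enzyme.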